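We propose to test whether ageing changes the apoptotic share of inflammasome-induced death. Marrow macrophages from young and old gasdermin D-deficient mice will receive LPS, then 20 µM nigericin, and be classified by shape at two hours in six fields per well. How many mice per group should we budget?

The endpoint is a proxy that the treatment itself may shift, and replication cannot remove such bias. Polymer-coated fluorescent particles, for example, can look scarcer than they are, possibly because the coating acidifies the dye's surroundings. Here the trigger could hide apoptosis in both groups, erasing an age effect.

Nigericin can swell these cells despite active apoptotic caspases, probably osmotically. Reports are inconsistent, so pilot it beside 5 mM ATP, the better trigger for shape, with wild-type and NLRP3-inhibited controls. Film with a caspase-3/7 reporter and propidium iodide. Positivity also occurs in pyroptosis, so count as apoptotic only shrinking cells whose reporter clearly precedes permeabilization. Calculate group size from the between-mouse variation in that score.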